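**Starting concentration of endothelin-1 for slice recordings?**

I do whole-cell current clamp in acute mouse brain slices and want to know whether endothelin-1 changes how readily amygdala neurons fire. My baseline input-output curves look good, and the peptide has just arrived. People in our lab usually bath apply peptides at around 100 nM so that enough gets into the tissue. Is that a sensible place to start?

**Best answer:** Aim about 500 times lower, near 200 pM. Blood vessels in a slice can still contract, and endothelin-1 constricts them. From 1 nM upward, expect unstable recordings and lost spikes, probably because the tissue moves. That silence cannot be read as neuronal receptor signaling. Controls won't settle it, since vehicle constricts nothing and antagonists also protect the vessels.

Make a 100 nM intermediate and add 25, 50 or 100 µL per 50 mL of bath for 50, 100 or 200 pM. Using a fresh slice each time, image a large nearby vessel before and during application. Keep the highest dose that leaves it unchanged and holds series resistance within 15% of baseline for 30 minutes.

Then measure firing and threshold current with 500 ms steps from 0 to 500 pA, against time-matched vehicle. In basolateral pyramidal cells, expect a partial reduction, with spikes still available on stronger steps. Don't raise the dose to enlarge it.

The evidence for this ceiling is thin, so let your own vessel images confirm it.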